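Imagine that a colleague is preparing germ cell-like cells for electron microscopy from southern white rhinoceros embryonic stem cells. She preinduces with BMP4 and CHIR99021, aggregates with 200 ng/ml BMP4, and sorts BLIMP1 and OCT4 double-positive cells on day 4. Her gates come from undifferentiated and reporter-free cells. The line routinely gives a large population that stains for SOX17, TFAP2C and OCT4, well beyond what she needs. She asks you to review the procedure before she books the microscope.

The procedure is sound. The step a reviewer might pause over is the second exposure to BMP4. Following preinduction with BMP4 and CHIR99021, BMP4 in the aggregates can hold back germ cell formation. When a line performs badly under that schedule, the sensible response is to try aggregates without it alongside the normal dose.

Her line, however, already induces well. The usual dose works in southern white rhinoceros embryonic stem cells, and her routine preparations provide more correctly identified cells than the microscopy requires. She has no poor induction to rescue, and a benefit from omission in another line would be no reason to alter this one.

Her measurement is also properly controlled. Undifferentiated cells give the BLIMP1 threshold and reporter-free cells give the OCT4 threshold, so neither gate assumes that aggregates lacking BMP4 are empty of germ cell-like cells.

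She needs no additional condition or pilot. She should keep 200 ng/ml BMP4 in the aggregates, sort on day 4 as usual, and book the microscope.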